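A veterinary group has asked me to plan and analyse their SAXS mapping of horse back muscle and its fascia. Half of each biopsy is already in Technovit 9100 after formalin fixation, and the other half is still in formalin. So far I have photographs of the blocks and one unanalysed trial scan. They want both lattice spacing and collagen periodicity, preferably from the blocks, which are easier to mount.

I need to decide what the blocks can deliver. Fascia is strong, yet its collagen peaks may be gone after this embedding. The fragile filament lattice should still diffract, even though ethanol by itself would silence it. Only the complete protocol is a useful guide.

I will therefore reserve the formalin halves for collagen, fitting the fifth and sixth orders and taking D = 2πn/q. The blocks get a collagen fit only if their summed meridional profiles show a repeat around 64–67 nm. I must warn the vets that a blank collagen map would not indicate a lesion.

For muscle, the formalin halves should supply nearly native positions. Searching there in the blocks would fail, so I will divide by 0.7, expecting roughly 0.25 and 0.43 nm⁻¹. After refining on equatorial sums, I will fit paired Gaussians with background and roomy bounds at every point, check for the √3 position ratio, and present 2π/q as a shrunken spacing.

These figures are tentative and come from cattle, so I will test them on the trial scan first.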